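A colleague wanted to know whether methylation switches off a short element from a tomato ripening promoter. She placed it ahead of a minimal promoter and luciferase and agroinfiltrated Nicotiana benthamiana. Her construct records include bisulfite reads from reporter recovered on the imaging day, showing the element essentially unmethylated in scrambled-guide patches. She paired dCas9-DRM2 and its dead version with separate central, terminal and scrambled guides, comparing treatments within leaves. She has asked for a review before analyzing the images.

The design suits the question, and she should analyze it as planned.

A methyltransferase-only experiment can mislead when the leaf has already methylated the incoming element. The enzyme then has little to add, and a responsive element can look indifferent until a demethylase is aimed at it. Her bisulfite reads rule that out. They come from the reporter itself, in the relevant tissue and on the relevant day, and they show unmethylated cytosines available to DRM2. Repeating the experiment with TET1 would give that enzyme essentially nothing to remove.

For each guide, she should divide the targeting/scrambled luminescence ratio with active DRM2 by the same ratio with dead DRM2, then test the logarithm against zero across plants. A quotient below one indicates that methylation represses the element, and one above one indicates that it supports activity. Similar shifts with both enzymes would suggest an effect of binding.

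If nothing moves, she should sequence the targeted patches too, because a null means little unless DRM2 actually added methylation.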